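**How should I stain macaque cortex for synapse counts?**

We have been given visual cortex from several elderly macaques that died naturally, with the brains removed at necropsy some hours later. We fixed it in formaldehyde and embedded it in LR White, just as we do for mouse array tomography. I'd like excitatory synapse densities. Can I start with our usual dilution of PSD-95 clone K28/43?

**Best answer:** Settle the clone before the dilution. K28/43 works on surgical human cortex yet fails almost completely on identically embedded autopsy cortex, which could masquerade as age-related synapse loss. That evidence is thin and may not carry over to macaques, so test your own necropsy blocks. Titrate it beside its siblings K28/77 (my first pick), K28/74 and K28/37 on serial 70 nm sections from several animals, co-labeling with synapsin and an independent PSD-95 antibody. Exclude lipofuscin, then choose on both confirmed synapses per volume and the fraction of puncta that are synaptic.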